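Healthy neurons in prion-infected mouse brain slices might suggest that the infection does no damage in culture. Yet normal slices degenerate only after about twenty weeks. A harvest date adapted from faster slices, which overproduce prion protein, leaves a protective drug nothing to prevent.

Likewise, some cancer lines appear resistant to an inhibitor of the enzyme MTAP on day six, when a sensitive reference line has responded. By day twelve they are highly sensitive, possibly having compensated at first by making extra enzyme. In both cases, the quick example's timetable disguises delay as inability.

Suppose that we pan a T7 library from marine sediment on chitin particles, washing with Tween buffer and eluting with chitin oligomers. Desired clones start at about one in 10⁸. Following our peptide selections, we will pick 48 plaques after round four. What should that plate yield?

This too is a single reading timed for faster material. Peptide selections are the reference, and rare chitin binders the possible stragglers, so the plate may well yield none and the library be judged barren.

On glycan-coated wells, carbohydrate binders can enrich only about 15-fold per round despite multivalency and sugar elution, probably because they bind weakly and grow slowly. From one in 10⁸, reaching 10% takes six or more rounds. The rate on particles needs checking. Unlike extra days in culture, extra rounds also eliminate clones, so keep the intermediates.

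1. Dilute a known chitin binder into insertless phage, down to one in 10⁸.
2. Measure its enrichment per round, E, by plaque PCR.
3. Calculate rounds as log(target odds/starting odds)/log(E), provisionally allowing eight.
4. Archive every round, and sequence recurring inserts from the late ones.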